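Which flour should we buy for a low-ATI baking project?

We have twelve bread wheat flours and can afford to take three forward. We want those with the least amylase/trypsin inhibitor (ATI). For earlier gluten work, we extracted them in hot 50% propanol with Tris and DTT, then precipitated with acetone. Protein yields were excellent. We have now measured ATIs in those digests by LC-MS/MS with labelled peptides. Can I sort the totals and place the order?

Best answer: Re-extract with ammonium bicarbonate before ordering, because your totals are probably low and could be in the wrong order.

ATIs are salt-soluble and form only a few percent of flour protein, so an excellent protein yield can conceal their loss. Your workflow tends to under-recover the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI, with no compensating gain in CM types. A flour rich in dimers could therefore reach your shortlist by mistake. No general correction factor is established, and labelled peptides cannot correct extraction, precipitation or digestion losses.

Treat all twelve flours identically.

1. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes each time at room temperature.
2. Centrifuge after each extraction, pool the supernatants and dry them under vacuum.
3. Redissolve in equal volumes of Tris buffer (pH 8.5) and 1-propanol, and add your labelled peptides.
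4. Reduce, alkylate, dry, digest overnight with trypsin and run the LC-MS/MS.
5. Check peptide specificity by hand, since wheat databases are redundant and 0.19 and 0.53 are about 94% identical. With absolute calibration, obtain 0.19 by subtracting moles of a 0.53-specific peptide from moles of shared peptides. Relative quantitation needs specific peptides for each.
6. Calculate each ATI in mg/g as nanomoles in the whole extract times mass in kDa, divided by milligrams of flour. Sum these and rank the flours. Also report ATI per total protein if protein contents differ.

Laboratories disagree about the best extraction, and bicarbonate may not recover everything. Put a few contrasting flours through both workflows in replicate and compare each inhibitor. Include durum as an identification control, since it should show little or no 0.19. If you later analyse the bread, test extraction again, because processing may change which workflow does better.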